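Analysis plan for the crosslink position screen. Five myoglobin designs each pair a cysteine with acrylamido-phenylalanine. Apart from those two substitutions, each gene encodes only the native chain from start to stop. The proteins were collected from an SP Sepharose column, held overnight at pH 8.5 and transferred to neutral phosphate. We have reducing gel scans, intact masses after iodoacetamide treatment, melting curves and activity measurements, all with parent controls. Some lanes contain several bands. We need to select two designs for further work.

We will rank the designs directly by stapled monomer as a fraction of all myoglobin in each lane. With this electrophile, His tagging and nickel purification can produce oligomers that disguise a good site. These proteins never carried a tag and have had time to close, so that concern does not apply, and any dimer counts against the design's yield. We will identify stapled monomer by its faster migration, checking for the 57 Da iodoacetamide addition that marks open cysteine. Melting temperature and retained activity will decide among the leaders.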